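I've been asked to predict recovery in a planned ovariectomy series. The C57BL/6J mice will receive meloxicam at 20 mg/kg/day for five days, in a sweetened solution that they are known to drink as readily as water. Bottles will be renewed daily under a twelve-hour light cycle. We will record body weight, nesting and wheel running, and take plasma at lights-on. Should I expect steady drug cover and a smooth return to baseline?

Refusal of the medicine is the obvious worry, but they accept this solution readily, so intake should be near target. I'm more struck that consumption will rise and fall with the clock while we always sample at the same hour. A rapidly eliminated substance reflects only the last few hours of intake, so a sample taken just after the busy period flatters the whole day.

For mice, that period is the night, and meloxicam's half-life is roughly 2.3 hours. I expect dawn plasma well above the estimated therapeutic range of 390–911 ng/mL, followed by unobserved afternoon levels below it. We would wrongly report steady exposure. Daytime pain is plausible, though uncertain, since the range comes from dogs and cats and tissue effects may persist.

Nor can I promise a smooth recovery. This regimen is associated with a temporary drop in running of nearly half even without surgery, which we might blame on the operation. Nests can look normal despite toxicity.

My answer is that the full daily dose will leave daytime gaps and may still harm these females, because five days of it can injure the gut badly enough to cause substantial weight loss or peritonitis. We should change the drug or route before starting. I'll raise carprofen with the veterinarian, alongside separate perioperative cover. To validate the replacement, I'll add lights-off plasma samples early and late in treatment, gut histology, and treated, unoperated mice as a check on our pain measures.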